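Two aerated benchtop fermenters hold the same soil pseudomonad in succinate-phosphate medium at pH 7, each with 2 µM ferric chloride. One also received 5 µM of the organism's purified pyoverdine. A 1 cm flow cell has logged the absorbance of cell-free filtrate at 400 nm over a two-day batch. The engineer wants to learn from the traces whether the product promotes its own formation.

Each vessel's output in µM equals A400/0.019 minus its dose. The difference between vessels reflects stimulation gained minus starvation-driven production lost. Ferric chloride starves the reference vessel while pyoverdine delivers iron to the other, so the loss can outweigh the gain. Isolating stimulation therefore requires a repressed reference. Rerun both with fresh 2 µM ferrous sulfate, introduced after any pyoverdine so that binding precedes precipitation. This can maintain repression for two aerated days without a chelator. Fermenters may behave differently, so verify that the reference grows with negligible pigment, adjusting iron if necessary.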